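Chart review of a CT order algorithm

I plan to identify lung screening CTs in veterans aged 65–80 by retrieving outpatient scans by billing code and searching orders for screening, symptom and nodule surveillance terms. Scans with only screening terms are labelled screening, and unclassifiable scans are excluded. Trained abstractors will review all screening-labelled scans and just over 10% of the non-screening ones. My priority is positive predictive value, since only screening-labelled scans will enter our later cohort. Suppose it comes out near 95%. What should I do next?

Excluding unclassifiable scans might seem to flatter the algorithm by removing the hard cases, so it helps to look at the denominator. Positive predictive value is the number of confirmed screening scans divided by all scans labelled screening. An unclassifiable scan enters neither count, whether you drop it or call it non-screening, so the effect is exactly zero. Exclusion can affect sensitivity, specificity and negative predictive value, but your later cohort will be selected by the same rule you validated. Sampling only about 10% of the non-screening scans likewise leaves positive predictive value untouched, since you review every positive.

A more relevant question is whether chart review can reveal a wrong label. A clinician might use a screening template for someone with a new cough or a known nodule, and an abstractor reading only the order would repeat the error. To pull a true value down to 90%, such missed cases would have to make up about one in twenty labelled scans. That seems unlikely with trained abstractors reading the clinical notes and prior imaging, as chart review ordinarily involves, and your rule already removes orders that mention symptoms or surveillance.

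With a value near 95%, I would fix the algorithm as it stands and go ahead with building the cohort, using the same billing codes, terms and exclusions in comparable VA records. Report the estimate with its confidence interval and the number of unclassifiable scans, and remove the false positives already identified if those scans enter the cohort. Expect about one in twenty unreviewed entries not to be true screening. If you also report sensitivity or specificity, weight the reviewed non-screening scans by the inverse of their sampling fraction and state that the figures cover classifiable scans only. The algorithm would be fit for your purpose, although it would not give a complete count of screening.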